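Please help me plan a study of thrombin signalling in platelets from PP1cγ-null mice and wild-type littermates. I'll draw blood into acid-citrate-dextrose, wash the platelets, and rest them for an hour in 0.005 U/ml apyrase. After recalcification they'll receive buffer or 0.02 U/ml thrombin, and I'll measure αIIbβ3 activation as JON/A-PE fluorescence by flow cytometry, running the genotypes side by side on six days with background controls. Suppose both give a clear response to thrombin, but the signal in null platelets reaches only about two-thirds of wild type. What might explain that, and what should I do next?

JON/A binds activated αIIbβ3, so its signal reflects both how many integrins are on the surface and what fraction are active. For receptor number alone to explain your result, null platelets would need about a third less surface integrin. That is a sizeable loss, approaching that of an integrin heterozygote, and there is no obvious reason for deleting this phosphatase to cause it. An activation-independent CD41 stain in parallel tubes, at rest and after thrombin, will document receptor levels as part of the same runs.

The likeliest explanation is that PP1cγ promotes thrombin-induced inside-out activation of the integrin. Your dose is low enough for a modest signalling defect to show, and testing littermates side by side over six days makes handling an unlikely cause. The remaining response would fit partial compensation by other PP1 isoforms or a parallel pathway.

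Next, run a thrombin dose-response, roughly 0.01 to 0.5 U/ml. Recovery at high doses would indicate reduced sensitivity. Then compare a PAR4-activating peptide, since PAR4 is the main signalling thrombin receptor in mouse platelets, with ADP and convulxin. A defect confined to thrombin and the peptide would point to PAR4 signalling, whereas a defect with every agonist would suggest a shared step such as Rap1 or talin. Measure P-selectin to see whether secretion is also affected, and use fibrinogen binding and low-dose aggregation to establish the functional consequence.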